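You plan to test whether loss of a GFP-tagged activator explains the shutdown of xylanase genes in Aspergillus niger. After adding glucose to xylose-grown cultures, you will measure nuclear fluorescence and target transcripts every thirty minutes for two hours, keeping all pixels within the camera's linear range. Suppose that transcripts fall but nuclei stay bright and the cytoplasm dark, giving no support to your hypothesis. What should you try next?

Model answer: Most people would suspect that saturation hides a decline, but the exposures are within the linear range.

The weaker link is that a protein's presence is judged from a separable label, after time for breakdown. Labels that survive separation credit the source with being where it is not. When plasma cells are loaded into tiny antibody-catching particles, stray antibody reaches other cells' particles and gives non-secretors a positive score.

GFP is similarly detectable without the activator, and resists proteolysis. If it persists here, you would underestimate turnover and might abandon a correct hypothesis. In Trichoderma reesei, released GFP apparently remains nuclear, so steady fluorescence with dark cytoplasm can mask a falling amount of factor. For this Aspergillus fusion, that possibility needs checking.

Repeat the course, freezing biomass at each imaging time and extracting it cold with protease inhibitors. Run an anti-GFP Western blot with about 20 µg per lane, including an untagged strain and a small load from one expressing GFP alone. Loss of the activator should appear as a weakening full-length band, with a growing share of signal near 27 kDa. Claim continued presence only if the loading-normalized full-length band holds steady.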